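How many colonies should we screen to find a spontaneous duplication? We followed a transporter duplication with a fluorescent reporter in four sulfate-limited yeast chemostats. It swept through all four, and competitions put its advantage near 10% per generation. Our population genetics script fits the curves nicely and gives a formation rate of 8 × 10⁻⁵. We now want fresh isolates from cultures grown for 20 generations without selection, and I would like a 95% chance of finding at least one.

Best answer: Check whether your script uses a Wright–Fisher model. With selection this strong, that model overestimates formation rates from chemostats about three- to fivefold, even at matched effective population size. The rate absorbs timing errors, so the fit and the advantage still look right, but your screen would be too small.

Refit each vessel with a stochastic chemostat model that starts at inoculation and includes nutrient-dependent division, washout and competing mutants. Alternatively, simulate chemostat curves with known rates near yours, run your script on them, and divide your estimate by the ratio of fitted to true rate.

Until then, divide by four, giving 2 × 10⁻⁵. If the duplication is neutral in your unselected cultures and forms at the same rate there, its expected frequency is roughly f = 20 × 2 × 10⁻⁵ = 4 × 10⁻⁴. You need about 3/f, or 7,500 colonies. The uncorrected rate suggests 1,900, which would fail about half the time.

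Screen extra colonies from several cultures, because cultures fluctuate, the correction rests on limited evidence, and chemostat-based rates lack direct confirmation.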